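Have you ever wondered why a stronger treatment sometimes delivers less?

Microbiologists use ultraviolet light to induce mutations in environmental bacteria. At a customary high dose, some isolates seem barely to respond, although a small dose yields plenty of mutants. The heavy exposure probably kills too many cells, and overnight regrowth hides the loss.

Yeast geneticists multiply a repeated gene by nicking the DNA on either side of it. Two efficient nicks can add fewer copies than an efficient nick with a weaker partner, possibly because breaks arriving together obstruct the repair that adds repeats.

The mechanisms differ, but each process has an optimum that someone using only full strength would never see. With that in mind, I turn to your proposal.

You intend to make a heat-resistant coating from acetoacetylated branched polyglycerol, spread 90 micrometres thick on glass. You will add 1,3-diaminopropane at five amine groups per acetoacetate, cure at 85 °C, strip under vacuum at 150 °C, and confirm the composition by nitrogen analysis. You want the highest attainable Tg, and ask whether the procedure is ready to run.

Your fivefold feed is the counterpart of the heavy dose and the two efficient nicks, with crosslinks as the yield. Expect a Tg below what these ingredients can reach. Like the regrown culture, your nitrogen figure could look healthy while concealing the loss, and you would underrate the coating.

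The particular reason comes from chemistry. Excess leaves many diamines anchored at one end, and this one probably attacks its own enamine to make a six-membered aminal. That spends an acetoacetate without joining chains, and neither a thin film nor hot vacuum prevents the decline.

Please change the feed to 1.0–1.2 before starting. Add small trials at 1.5, 2 and 2.5 to find your own peak, with a long ether diamine series as a control that should plateau. Then choose by Tg together with swelling or rubbery modulus.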